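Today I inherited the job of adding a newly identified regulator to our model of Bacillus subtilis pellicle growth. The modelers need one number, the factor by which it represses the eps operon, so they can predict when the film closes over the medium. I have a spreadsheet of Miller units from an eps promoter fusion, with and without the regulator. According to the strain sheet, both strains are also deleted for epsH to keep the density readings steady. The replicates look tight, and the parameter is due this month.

I could divide one column by the other, but what would that ratio describe? The model's cells make polysaccharide, and these cannot. Breaking the pathway might alter the regulator's influence on the operon's own promoter, even with every other known regulator present. A convincing ratio here could shrink to almost nothing in a real film, and every prediction would inherit my error. Tight replicates cannot reveal that.

So I need the same fusion in wild type and in the regulator single mutant. I will grow those beside the existing pair in unshaken pellicle medium, harvest everything in each well and homogenize it. If aliquots still disagree, I will lyse fully and express all four activities per unit protein.

For each background I will record the ratio and the difference, and I will compare ratios through the interaction term of a two-way ANOVA on logged values. The modelers get the ratio from the epsH-intact pair. A response confined to the deletion strains means rebuilding them before I believe it. There is little precedent for such a mismatch, so I cannot guess a correction factor.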